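An electrophysiologist would naturally assume that a stable pipette seal means a cultured neuron is ready for recording. Yet I read that approaching and sealing launch a calcium wave, leaving some neighbours unusually excitable for minutes. The advice is to wait.

Microbiologists trust saline dilution just as readily, but it kills Candida mutants lacking the protective sugar trehalose, probably osmotically. If treated and untreated cells suffer unequally, normalising won't cancel the loss. In each case, getting cells ready alters them.

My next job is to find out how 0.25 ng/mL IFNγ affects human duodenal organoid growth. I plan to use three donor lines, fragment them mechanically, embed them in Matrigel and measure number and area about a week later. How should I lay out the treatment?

Fragmenting is my version of sealing or diluting, a disturbance just before the test. Like the neurons, fragments may be temporarily oversensitive, and as with the yeast, controls won't cancel damage that depends on treatment. I could mistake poor survival after injury for growth inhibition.

In mouse small-intestinal organoids, this dose cuts establishment if given straight after disruption, but not 90 minutes later. Human timing needs its own test. I'll pilot immediate dosing against 90 minutes and 24 hours in cytokine-free medium, with matched vehicles, scoring viable organoids per fragment seeded. If delayed dosing still causes loss, I'll wait longer or lower the dose. I'll then use one recovery time throughout and cap exposure at about four days, since five can deplete mouse stem cells.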